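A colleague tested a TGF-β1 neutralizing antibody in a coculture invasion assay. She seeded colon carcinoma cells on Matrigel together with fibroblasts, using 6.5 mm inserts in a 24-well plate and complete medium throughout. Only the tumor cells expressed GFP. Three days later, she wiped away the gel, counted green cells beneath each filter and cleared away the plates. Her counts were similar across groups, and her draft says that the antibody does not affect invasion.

Her data support only a statement about tumor cells retained under the filter. Over three days in serum, cells can invade, emerge and drop into the well. Neutralizing TGF-β1 can increase that population without changing the filter count. Evidence across cell lines is limited and there is no general correction factor, so she needs to repeat the experiment and measure the loss.

1. Match serum between groups, keep every lower well, and prepare separate wells for 24, 48 and 72 hours.
2. Lift each insert gently and count green underside cells as before.
3. Collect and pellet the lower medium, then count viable green cells.
4. Count green cells on the floor in about eight random fields at 100×, or across the whole floor if they are scarce or clumped. The standard preparation is 70% ethanol followed by two gentle PBS washes, but ethanol can destroy the GFP signal, so she should image under PBS first.
5. Multiply each field mean by surface area divided by field area. The floor covers about 1.9 cm² and the filter 0.33 cm², so simply adding field counts would underweight the floor roughly sixfold.
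6. Report the underside total, U, separately from the floor plus floating total, D. Estimate crossing as U + D and the fraction previously missed as D/(U + D).
7. Check viability, and repeat with mitomycin C titrated to halt division without killing. A starting range is 0.15 to 0.3 µM, to be verified in her cells.

Steady U with higher D would mean that more cells accumulated beyond the filter. Lower U with a steady total would suggest weaker anchoring. If D is negligible in every group, her original readout is adequate. Extra floor cells alone would not prove faster movement or greater metastasis, and a motility claim needs a separate test such as wound closure.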